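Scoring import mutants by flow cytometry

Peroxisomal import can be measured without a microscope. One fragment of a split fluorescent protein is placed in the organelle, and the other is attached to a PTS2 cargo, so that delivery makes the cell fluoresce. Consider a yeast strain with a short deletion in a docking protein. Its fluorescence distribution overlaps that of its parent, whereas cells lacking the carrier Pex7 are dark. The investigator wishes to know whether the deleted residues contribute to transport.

A cytometer reports accumulated cargo, which can remain normal as long as enough carrier is available. Surplus and newly made Pex7 may replace molecules that become stuck after delivery. Counting more cells does not remove this reserve, and the dark knockout says nothing about its size.

The informative design compares parent and mutant at two carrier levels. Repress Pex7 translation with a tetracycline-responsive riboswitch, treating control cultures identically. Begin near one tenth of native abundance and adjust until the parent still imports normally. Calibration matters because the approach rests largely on qualitative work with one motif. Confirm matching Pex7 levels by immunoblotting, then repeat the cytometry alongside a PTS1 reporter assay.

A PTS2 deficit that appears only after repression shows that the residues are required when carrier is limiting. Loss of both signals suggests a general defect.

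Because weak entry and poor recycling can give the same deficit, also fractionate cells with native expression. An increased share of Pex7 in the organelle pellet suggests failed return, although only protease protection can place it inside.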